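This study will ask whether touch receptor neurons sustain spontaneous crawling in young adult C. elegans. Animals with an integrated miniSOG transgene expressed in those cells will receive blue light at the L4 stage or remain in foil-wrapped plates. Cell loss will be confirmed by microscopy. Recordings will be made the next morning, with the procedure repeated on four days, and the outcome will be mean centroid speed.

**Groups.** We will add background-matched noncarriers, lit and dark, because miniSOG can impair crawling before activation and make two defective sibling groups look alike. Findings differ among laboratories, so this must be measured in the line used. A mec-4 loss-of-function mutant will test assay sensitivity.

**Recording.** Hermaphrodites will settle on food for 30 minutes and be filmed undisturbed for 15. Males or unseeded plates could conceal the phenotype.

**Contrasts.** We will estimate the following in order, with 95% confidence intervals accounting for plate and day:

1. The transgene effect is dark carriers minus dark noncarriers.
2. The light effect is lit noncarriers minus dark noncarriers.
3. The added ablation effect is lit carriers minus dark carriers, minus the light effect.

**Decisions.** The first contrast governs interpretation. If dark carriers are slow, we will report a null ablation effect as inconclusive and test an independent line, since the insertion or background could be responsible. We will accept a null if both carrier groups match noncarriers and the mutant is slow. Acute ACR1 silencing, with its own baseline check, will provide confirmation.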